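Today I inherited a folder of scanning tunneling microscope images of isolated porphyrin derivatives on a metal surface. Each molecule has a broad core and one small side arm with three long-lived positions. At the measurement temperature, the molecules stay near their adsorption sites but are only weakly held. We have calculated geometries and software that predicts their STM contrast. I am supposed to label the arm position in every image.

My first thought is to correlate each image with three predicted ones. But the microscope collects lines sequentially, and a weakly held core can shuffle and turn between passes. Its serrated rim would involve more pixels than the arm does. I could pick the wrong conformer even with a perfect tip model and a nearly flat molecule.

I therefore need that motion in my simulations. I will sample geometries within each state, vary tip and pose, and calculate clean images. For each distorted copy, I will redraw a Gaussian displacement and rotation about the original pose at every line. Protein AFM amplitudes would be too large here, so I will tune mine to comfortably cover the serration I see.

Then I will train a classifier with a denoising decoder, minimizing cross-entropy plus 100 times the mean squared reconstruction error. Once it names a conformer, I will align only that geometry to the cleaned image.

I cannot assume this transfers to STM. I will test on separately generated, distorted scans and check that attention rests on the arm.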